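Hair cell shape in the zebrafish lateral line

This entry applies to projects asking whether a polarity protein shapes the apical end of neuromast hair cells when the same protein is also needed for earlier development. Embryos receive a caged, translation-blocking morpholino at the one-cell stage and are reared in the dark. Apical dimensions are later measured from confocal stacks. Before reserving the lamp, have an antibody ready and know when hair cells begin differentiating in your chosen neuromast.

Uncage nearly a day before differentiation begins.

1. Subtract 22 hours from onset, because existing protein outlasts the block on translation. The benchmark is photoreceptor polarity, where onset at 52 hours calls for light at 30, and a ten-hour lead has little effect.
2. Pilot earlier and later exposures, because this lead is unverified for hair cells.
3. Keep the latest time that gives a robust phenotype with normal early development, so that the two roles stay separate.
4. Stain at onset before accepting a negative, since lingering protein can conceal a requirement.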